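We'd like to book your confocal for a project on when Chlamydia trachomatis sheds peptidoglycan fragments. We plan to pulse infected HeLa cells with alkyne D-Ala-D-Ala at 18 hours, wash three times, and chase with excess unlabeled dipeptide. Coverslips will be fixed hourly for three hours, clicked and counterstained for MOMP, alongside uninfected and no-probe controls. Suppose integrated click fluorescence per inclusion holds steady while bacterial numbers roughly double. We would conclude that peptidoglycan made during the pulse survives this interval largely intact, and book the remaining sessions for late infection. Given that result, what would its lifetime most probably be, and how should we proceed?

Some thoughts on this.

A steady total while bacteria double is what I'd expect from a stable wall shared between daughters. But Chlamydia trachomatis has no conventional sacculus. Its detectable peptidoglycan is a narrow septal ring that is built, remodeled and removed as division finishes. If numbers double, most rings present during the pulse should have been dismantled, so a flat signal needs another explanation.

Could it be background? The uninfected and no-probe controls should reveal that. Could the probe have stalled division and frozen the rings? The doubling argues against it. Fragments trapped in the inclusion might contribute, although I'd expect many small soluble ones to wash out during permeabilization and clicking.

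That leaves label entering new rings as old ones disappear. The click reaction reports the alkyne, whatever the age of the polymer carrying it. Three washes needn't empty the host cytosol, inclusion or bacteria of probe, and Chlamydia can reclaim peptidoglycan components, though I'm unsure whether this label survives that route. Excess unlabeled dipeptide should compete with free probe, but it cannot displace label already built into precursors. Continued incorporation could therefore hide rapid turnover.

Location should separate these readings. Surviving material should remain in old rings or remnants, whereas reused or stored label should appear in the daughters' fresh septa. A second, distinguishable probe would identify those new structures.

I think the lifetime is most probably shorter than one division cycle, perhaps tens of minutes to a couple of hours. I'm fairly confident about turnover, and less so about what sustains the signal. Before moving the bookings to late infection, I'd spend one session repeating the 18 hour chase with a brief azide dipeptide pulse at the end, resolving individual bacteria. Original alkyne throughout newly formed daughter rings would point to continued incorporation and keep this interval open as a time of shedding.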